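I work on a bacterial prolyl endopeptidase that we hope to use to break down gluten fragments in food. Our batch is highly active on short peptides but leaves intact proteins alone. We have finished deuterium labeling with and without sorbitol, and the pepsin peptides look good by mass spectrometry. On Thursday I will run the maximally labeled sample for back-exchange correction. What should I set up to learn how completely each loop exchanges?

Set up two tubes, one with inhibitor and one with its solvent. A preference for short substrates does not guarantee safety: your enzyme may cut itself during denaturation, possibly because unfolded chains become accessible to molecules still working. A lone untreated control could lose peptides containing proline or alanine, and no quench adjustment would restore them.

Most importantly, inhibit while the enzyme is folded. Try a tight-binding active-site inhibitor at 13-fold molar excess for 30 minutes at 25 °C, then assay for residual activity. Keep the solvent tube because covalent attachment can make the catalytic peptide vanish from its expected mass.

Next, give both about three hours at 25 °C in reducing buffer with 6 M deuterated guanidine. Reproduce your samples' deuterium fraction and workup.

Express each peptide's mass increase as a percentage of its control increase, using the inhibited value for susceptible peptides and the solvent value for the catalytic peptide. Leave peptides lacking either value uncorrected.

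Neither the extent of loss nor the necessary dose is established, so compare both tubes' intensities with your undeuterated run.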